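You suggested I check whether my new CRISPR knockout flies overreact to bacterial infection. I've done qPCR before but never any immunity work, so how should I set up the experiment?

Infect knockouts and controls side by side, then measure antimicrobial peptide transcripts over time. Overreaction can mean a higher baseline, a higher peak or slower shutoff.

1. Use controls with the same genetic background, ideally the parental line, and flies of one sex aged three to seven days.
2. Grow Ecc15, a mild Gram-negative bacterium that activates the Imd pathway, overnight in LB at 29 °C. Concentrate it to an OD600 of 200.
3. Anaesthetise the flies, prick the side of the thorax with a fine pin dipped in the bacteria, and keep them at 29 °C. Include unpricked and sterile-pricked groups.
4. Freeze pools of ten at 6, 24 and 48 h, and repeat on three separate days.
5. Measure Diptericin, Attacin A and Attacin D against rp49, with DNase treatment, and do the statistics on delta Ct values. Compare genotypes directly, because fold induction over a tiny baseline is noisy.

Practise first until nearly all flies survive pricking. Controls should induce Diptericin roughly a hundredfold or more by 6 h, while Relish mutants should barely respond.

Early in a strong infection, Diptericin can miss an overreaction that Attacin D reveals. This varies between labs and may not hold for Ecc15, so include a known overreactor, such as a pirk mutant. Trust a negative result only for transcripts that run high in it.

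To test the Toll pathway, use Micrococcus luteus and measure Drosomycin at 24 h. If knockouts run high, repeat with heat-killed bacteria to distinguish overreaction from poor clearance, then confirm with a second allele or a rescue.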